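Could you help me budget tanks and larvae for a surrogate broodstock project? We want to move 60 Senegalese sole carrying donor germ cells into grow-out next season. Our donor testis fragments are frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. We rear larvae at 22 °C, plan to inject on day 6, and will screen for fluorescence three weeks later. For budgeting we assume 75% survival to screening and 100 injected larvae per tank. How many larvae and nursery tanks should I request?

Request about 400 larvae for injection and four tanks, plus siblings and two tanks for controls, but move the injections to the beginning of metamorphosis. The whole budget depends on that change. Day 6 larvae are still pelagic, and despite their undeveloped immunity you should expect only about a tenth, or fewer, to take up cells. A few days later the share is nearer a quarter. Keeping your date could more than double the fish, tanks and donor tissue required.

1. Reserve staff for about day 10 after hatching, with some flexibility, and hold the water at 22 °C until then. Cooler water will delay development.
2. Check the larvae every day during the run-up. Pick those around 5.2 mm in which metamorphosis has only just begun. A slightly displaced eye is no reason to discard one, but fully settled fish are too advanced.
3. Calculate larvae injected = positives wanted / (survival × 0.27). For you, 60 / (0.75 × 0.27) rounds up to 297. Requesting 400 leaves room for a weaker spawn or lower uptake.
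4. When staging confirms readiness, thaw the tissue, dissociate it and label the suspension with PKH26.
5. Anaesthetise the recipients in 75 mg/L MS-222 in seawater for one minute. Place about 13 nL in the peritoneal cavity, using a ground tip with an opening of 40–60 µm.
6. Stock the four tanks as replicates at about 20 °C. Keep the uninjected siblings under matching conditions to reveal natural losses and autofluorescence.
7. Screen at three weeks. Express incorporation as fish with labelled cells in the gonadal region over fish examined, and give survival as a separate figure.

Both the timing and the planning rate have a narrow evidence base, so revise the request using your first batch. Budget for later confirmation of donor-derived gametes too, because the 60 fluorescent fish will only be candidate surrogates.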